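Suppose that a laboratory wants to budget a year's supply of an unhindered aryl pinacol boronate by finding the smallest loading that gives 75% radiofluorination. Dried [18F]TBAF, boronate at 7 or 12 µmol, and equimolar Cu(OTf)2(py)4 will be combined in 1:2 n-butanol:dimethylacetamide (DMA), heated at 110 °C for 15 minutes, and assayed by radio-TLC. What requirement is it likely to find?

The plan varies an amount while leaving three reacting components to meet all at once. If two of them work better after time together, simultaneous mixing handicaps every run. Extra quantities of the third may partly compensate, so that a problem of sequence looks like a shortage.

Here the pair is copper and fluoride, which probably form a complex that accepts the aryl group from boron more readily. Expect conversions of roughly 40% and 60%, although these sizes rest on one substrate. Both miss the target, and the laboratory would probably budget for more than 12 µmol per run when 7 might do.

Stirring the fluoride with copper before adding boronate can roughly double conversion at low loading, so the requirement should be measured that way. Dissolve the dried fluoride in 200 µL n-butanol, add the copper in 100 µL DMA, and stir for 5 minutes at room temperature. Then add the boronate in 300 µL DMA and heat. Confirm the benefit in replicate at 7 µmol, and lower boronate and copper together for as long as conversion exceeds 75%.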